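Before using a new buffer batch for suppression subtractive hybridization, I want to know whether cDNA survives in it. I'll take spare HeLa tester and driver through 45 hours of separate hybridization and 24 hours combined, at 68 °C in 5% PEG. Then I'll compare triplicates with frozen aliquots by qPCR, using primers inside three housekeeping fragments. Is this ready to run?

Such a prolonged first stage made me pause, since overdriving a step can cost you its intended product. Enamel regrowth, for example, turns disorderly in overly concentrated mineral baths, probably through spontaneous precipitation. In library making, 45 hours depletes single strands so thoroughly that, unless PEG is then raised, too few hybrids with both adapters may form to amplify.

That may well happen in your tubes, but it matters only to a readout that needs those hybrids. Your qPCR denatures everything and primes internally, so it counts intact target strands whatever their partners were. Go ahead as planned, dilute heated and frozen samples equally, and compare their threshold cycles.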